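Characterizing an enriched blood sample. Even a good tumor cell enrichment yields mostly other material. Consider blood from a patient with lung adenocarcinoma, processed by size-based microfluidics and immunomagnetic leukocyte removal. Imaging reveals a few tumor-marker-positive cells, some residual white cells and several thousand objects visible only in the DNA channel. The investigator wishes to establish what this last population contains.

Stain for bare nuclei with fluorescent concanavalin A, in the same panel as DNA, tumor markers, CD45/CD16, glycophorin A and CD41. A nucleus stripped of its cell can pass the size cutoff and evade the magnet. Extra surface antibodies will not reveal it, but the lectin binds mannose-containing glycans in its envelope. Such nuclei can form about half the background, far more than erythroblasts.

Because intact cells also bind some lectin, choose a threshold that separates them from deliberately isolated nuclei. Among tumor-marker-negative events, lectin alone defines a bare nucleus, CD45/CD16 alone a leukocyte and glycophorin A alone an erythroblast. Continuous CD41 alone, with appropriate morphology, defines a megakaryocyte. Other patterns remain unclassified and may include tumor cells.

Express each class per milliliter of blood and as a fraction of total background. Combined coverage can exceed 90%, and a large shortfall should prompt a review of staining. These proportions rest on little evidence and can vary with patient and platform. Verify that scored nuclei lack cytoplasm in brightfield, and process healthy blood in parallel.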